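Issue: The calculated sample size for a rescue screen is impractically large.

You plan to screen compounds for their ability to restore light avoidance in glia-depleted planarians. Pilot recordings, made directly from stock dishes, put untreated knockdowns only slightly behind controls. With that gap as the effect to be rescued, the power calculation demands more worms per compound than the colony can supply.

Action: Redo the pilot before expanding the colony, because testing at rest can understate the defect. Measure phototaxis, impose 20 minutes of uninterrupted shaking (50 to 100 rpm) and direct LED illumination, and remeasure without a recovery pause. Avoid heating, and use settings that leave controls unaffected. Depleted worms may now arrive late or never, and all belong in the dataset. Compute (depleted after − depleted before) − (control after − control before) from their positions. If a deficit emerges, size the screen around rescuing it, and challenge every screening batch identically.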